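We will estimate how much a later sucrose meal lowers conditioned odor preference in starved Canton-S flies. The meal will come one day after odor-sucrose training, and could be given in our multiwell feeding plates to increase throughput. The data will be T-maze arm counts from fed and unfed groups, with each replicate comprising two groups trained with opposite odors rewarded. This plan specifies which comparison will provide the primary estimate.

These scores depend on where the meal is given. In hungry Canton-S, sucrose partly or wholly suppresses learned approach in agar housing vials, but not in maze tubes or alongside a novel odor. The responsible feature is unidentified, so plates cannot be presumed equivalent.

We will compare five minutes of dried sucrose with plain paper in both odor-free vials and plates, targeting ten replicates per condition and confirming that controls remember. Scores will be (rewarded-arm count − other-arm count) / total, averaged within replicates. Vials will supply the primary estimate, and we will adopt plates only if sucrose lowers scores there too.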